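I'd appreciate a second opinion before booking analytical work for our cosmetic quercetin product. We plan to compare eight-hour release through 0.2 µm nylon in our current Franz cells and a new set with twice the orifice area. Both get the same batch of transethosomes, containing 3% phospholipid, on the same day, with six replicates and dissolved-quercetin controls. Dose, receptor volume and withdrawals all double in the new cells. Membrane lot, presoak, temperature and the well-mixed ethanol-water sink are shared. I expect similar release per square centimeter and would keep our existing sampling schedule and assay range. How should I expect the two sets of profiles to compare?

Let me start with the scaling. Doubling area and dose leaves the donor layer equally deep, and doubling receptor volume keeps the volume per square centimeter unchanged. Twice the mass should therefore enter twice the liquid, with each withdrawal removing the same fraction as before.

The nylon deserves a closer look, because it can adsorb quercetin and so delay or reduce its appearance in the receptor. However, its binding capacity doubles along with the dose, and the lot and presoak are shared, so both sets should lose the same proportion. Your dissolved-quercetin controls will help show how much the membrane itself holds things back. Phospholipid could also coat or block the pores, but the lipid load per square centimeter is identical.

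Then there is the receptor ethanol, which can diffuse upward and loosen the vesicles. That might change the absolute release rate, yet the exchange area relative to donor volume is the same in both designs. Larger cells can be harder to stir and warm, but you have a well-mixed sink at a shared temperature, so any boundary layer difference should be small. Using one batch on one day removes aging and makes oxidation comparable. The rim is proportionally smaller in the new cells, though that should matter little with a properly clamped membrane.

None of these gives me a reason for the curves to separate. I am fairly confident that release per square centimeter, percentage released and receptor concentration will overlap within replicate scatter, with about twice the total mass released in the larger cells. Book the analytical work with your existing sampling schedule and assay range.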